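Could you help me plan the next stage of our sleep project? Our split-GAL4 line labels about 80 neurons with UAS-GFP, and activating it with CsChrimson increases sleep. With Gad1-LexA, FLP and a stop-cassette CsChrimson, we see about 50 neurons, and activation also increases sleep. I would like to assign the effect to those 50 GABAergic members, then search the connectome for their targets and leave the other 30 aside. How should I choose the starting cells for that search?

First establish which intersection cells belong to the parent pattern. Your "other 30" exists as a defined group only if all 50 are among the 80. These counts come from different genotypes and reporters, and intersections can label many additional neurons. You could end up tracing cells that the parent experiment never activated.

1. Count the parent and its Gad1, ChAT and VGlut intersections under matched conditions. Image CsChrimson expression in the parent flies used for behaviour too.

2. Sum the three intersections. An excess beyond counting error signals overlap, outside cells or both. Totals approaching double the parent are possible, but the evidence is limited and provides no correction factor. Agreement would not prove membership, since missing cells can mask extra ones.

3. Stain all three for GABA to test the purity of the Gad1 intersection and overlap with the others. Suspect outside labelling if exclusive classes still outnumber the parent. Even perfect purity would not put your 50 among the 80.

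4. Compare cell body positions, projections and brightness across genotypes, and check flies lacking FLP or one hemidriver. Flag any cell type seen only in the intersection.

5. Give priority to staining the parent genotype for GABA. For each fly, divide the cells positive for both reporter and GABA by all reporter-positive cells. This gives the composition and locates the GABAergic members.

6. Start the connectome search from cell types that are GABA-positive in the parent and anatomically identifiable in both behavioural genotypes. Keep the flagged types as alternative explanations for the intersection's sleep effect.

Meanwhile, report both counts with genotype, spread and sample size, without a percentage or remainder. Write that activating the Gad1-LexA intersection increases sleep, and acknowledge that cells outside the parent pattern could contribute.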